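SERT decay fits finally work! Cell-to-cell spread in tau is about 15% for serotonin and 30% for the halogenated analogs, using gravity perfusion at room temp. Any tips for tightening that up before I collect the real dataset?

I'd first check what the analog taus are measuring. A 15% spread for serotonin is already good, so the extra scatter probably comes from the analogs themselves. Lipophilic amines load into cells and tubing, then leak out and reactivate SERT during washout, making tau depend on cell size and exposure history.

1. Record everything, including serotonin, at external pH 5.5 (10 mM MES) to limit entry of the neutral amine. Rebinding can still slow decay in plain buffer, so switch directly into 100 µM cocaine at the same pH. This may erase the whole difference from serotonin.
2. Keep applications short and identical. Use the briefest pulse that reaches a plateau, often 1 to 3 seconds, at a fixed five to ten times each compound's EC50. Wash until the baseline and serotonin response recover.
3. Standardize the flow. Keep reservoir levels equal, fix the outlet about 100 to 200 µm from the cell, and check each line with an open-tip junction current using diluted saline. Aim for exchange at least five times faster than your shortest tau.
4. Limit carryover with glass reservoirs and a dedicated PTFE line for each analog, keeping silicone to a minimum.
5. Choose isolated cells of similar capacitance and expression, and start at a fixed time after break-in, such as three minutes. Set an access resistance cutoff beforehand, around 15 MΩ, because dialysis affects both internal ions and drug clearance.
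6. Log the bath temperature and keep it within a degree. A 3 °C drift can change transporter rates by 20% or more.
7. Bracket the analogs with serotonin, vary their order, and fit the average of three sweeps using the same window rule. If the taus covary across cells, report the within-cell ratio too.

Step 1 may not work everywhere, so pilot it in four or five cells. Check that serotonin's EC50 shifts only modestly, then compare 1 and 10 second pulses of your worst analog, ending in buffer or cocaine. A tau that grows with pulse length or shortens in cocaine points to loading and rebinding, while scatter between identical sweeps points to flow or fitting noise. Only slowness that persists in cocaine supports slow release or a slow conformational step. Once these are controlled, accept the spread and start collecting, since 30% across twelve cells gives a standard error below 9%. A fast switcher is only worth borrowing if exchange proves limiting.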